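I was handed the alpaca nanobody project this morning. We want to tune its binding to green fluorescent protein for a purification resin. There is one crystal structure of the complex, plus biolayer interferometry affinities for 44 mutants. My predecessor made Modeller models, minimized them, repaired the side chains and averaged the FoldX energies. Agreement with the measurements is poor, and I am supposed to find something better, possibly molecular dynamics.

What do I actually know? Only that FoldX on Modeller structures ranks these mutants badly. The careful preparation doesn't clear the builder, since repair leaves the backbone alone and averaging preserves whatever the models all get wrong. Another builder could as much as double the correlation. The evidence for that is narrow, though, so I need to check it on this nanobody.

I'll set some mutants aside first. Then I'll make about 20 structures per variant, parent included, in each of Rosetta and Modeller, from the same crystal and with the same minimization. Both sets get FoldX, a statistical potential and MM-GBSA, each with its usual preparation. I'll correlate the per-variant means with ΔG = RT ln Kd and add models if the correlation is still climbing at 20.

Pairwise heavy-atom RMSD will tell me whether one builder samples more narrowly, although that wouldn't prove a cause. I'll bootstrap over mutants to compare combinations and test the leader on the reserved ones. My recommendation has to name a builder and a score together. Expensive simulations can wait until I've seen that answer.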